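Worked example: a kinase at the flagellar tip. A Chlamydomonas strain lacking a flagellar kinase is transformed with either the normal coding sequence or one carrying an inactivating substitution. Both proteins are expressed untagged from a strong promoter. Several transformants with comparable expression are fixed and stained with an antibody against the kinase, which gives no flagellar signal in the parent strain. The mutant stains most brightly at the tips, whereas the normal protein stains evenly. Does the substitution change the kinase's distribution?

When an overproduced mutant collects in a small compartment, first ask what was attached to it in the living cell. Many GFP variants self-associate weakly, which may retain a fusion where it is concentrated. Because a mutant can reach local levels that the wild type never does, such an effect can appear in the mutant alone. A result obtained with fluorescent fusions therefore needs repeating with an unrelated monomeric tag.

These kinases are untagged, and the antibody arrived after fixation. No fluorescent protein was present to influence where they settled, so the ordinary comparison is appropriate.

1. Image both genotypes with identical settings, keeping the brightest tips below saturation. Choose flagella that lie flat and in focus, regardless of their kinase pattern.
2. Trace each flagellum from base to tip using transmitted light or a tubulin counterstain, and plot kinase intensity along the trace.
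3. Measure mean intensity in a tip region of fixed length, along the shaft, and in nearby background.
4. Calculate (tip − background)/(shaft − background). A ratio near one indicates no enrichment.
5. Average the ratios within each transformant, then compare genotypes against the variation between transformants.

If the mutant's ratio is consistently higher, conclude that the substitution causes tip enrichment under these expression conditions. State that a strong promoter was used, since behavior at native abundance has not been measured.

The work can then move directly to mechanism. Stain an intraflagellar transport protein in a second color to see whether the machinery also piles up. If it does, transport may be broadly disturbed. If its distribution is normal, the change is more likely specific to the kinase. Fixed images alone cannot distinguish increased delivery, stronger retention and slower retrieval, so those remain the questions for subsequent experiments.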